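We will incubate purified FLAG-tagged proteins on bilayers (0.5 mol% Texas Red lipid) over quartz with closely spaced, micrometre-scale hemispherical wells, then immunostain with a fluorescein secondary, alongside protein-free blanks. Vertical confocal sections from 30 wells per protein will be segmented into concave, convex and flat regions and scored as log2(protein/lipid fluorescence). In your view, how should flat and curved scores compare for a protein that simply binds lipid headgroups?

A protein that simply binds headgroups should follow the amount of accessible lipid. With a bilayer about 5 nm thick on micrometre-scale features, curvature changes headgroup packing by roughly a percent or less. That is also too little to sort the Texas Red lipid appreciably, so it remains a fair reference for membrane area.

The main concern is whether the quartz or the optics could favour flat regions. Confocal sections collect different amounts of membrane from horizontal and sloping surfaces, and the quartz-water boundary refracts light. Both labels, however, lie within tens of nanometres of each other, so these effects largely cancel in the ratio. Chromatic offset and the orientation of the lipid dye relative to the laser polarisation cancel less completely, especially on steep walls. Averaged over whole segments, they might contribute roughly a few tenths of a log2 unit, whereas a false twofold preference requires a full unit.

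The staining could also act unevenly. Antibodies are roughly 10 to 15 nm across and diffuse through an open micrometre well in well under a second, so neither access nor washing favours the flats. They can crosslink bound protein, but should do so similarly everywhere, and the protein-free blanks reveal sticking to quartz or membrane defects. Texas Red can quench nearby fluorescein by energy transfer, but its low, uniform density and the antibody spacing make this a small, shared offset. Fluorescein bleaching should likewise be similar among neighbouring regions in the same section.

Flat, concave and convex regions should therefore give approximately equal scores after blank subtraction. Their common value need not be zero, because it depends on labelling, binding and detector gain. The curved-minus-flat difference for each protein is the quantity that should be near zero, and a substantial, consistent departure would point to a real curvature preference.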